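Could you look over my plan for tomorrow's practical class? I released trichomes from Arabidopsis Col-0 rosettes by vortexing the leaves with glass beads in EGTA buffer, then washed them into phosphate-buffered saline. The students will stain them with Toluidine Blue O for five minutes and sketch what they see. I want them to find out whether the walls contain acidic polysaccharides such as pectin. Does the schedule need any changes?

Keep the five-minute stain. Mix 20 µL of suspension with 20 µL of 0.02% dye, wait five minutes, and mount in buffer. Have the students score pinkish purple walls under bright field as positive, noting faint and clear cells separately.

A short stain misleads when trichomes are released by gentle stirring. Those need about an hour, probably because dye enters undamaged walls slowly, and their early paleness can be mistaken for pectin loss. Yours were vortexed with glass beads, so most should color within the time you have allowed.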